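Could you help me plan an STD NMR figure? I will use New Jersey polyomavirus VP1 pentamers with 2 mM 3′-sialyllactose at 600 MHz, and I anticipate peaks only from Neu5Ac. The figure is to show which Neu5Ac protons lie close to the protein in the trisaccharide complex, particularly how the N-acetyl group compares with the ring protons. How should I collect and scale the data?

Ordinary epitope mapping will do this. A spectrum like yours misleads when someone takes it to mean that Neu5Ac would suffice as a ligand, because this VP1 also contacts the unseen galactose and shows no measurable binding to the methyl glycoside at 2 mM. Your figure concerns protons that do give signals, within the complete glycan, so it needs no extra ligands.

Assign the Neu5Ac resonances in your buffer, then acquire interleaved on- and off-resonance spectra. About 27 µM protein and 2 s saturation is a workable start. Run a protein-free sample with identical settings to confirm that you aren't irradiating the sugar directly.

For each resolved proton, calculate (I_off − I_on)/I_off. Methyl and ring protons relax at different rates, so collect several saturation times and compare the initial slopes of the build-up curves. Set the largest slope to 100%, scale the others to it, and leave overlapping peaks unranked.

Colour the protons by those values, and caption the figure as the relative proximity of Neu5Ac protons to VP1 in bound 3′-sialyllactose.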